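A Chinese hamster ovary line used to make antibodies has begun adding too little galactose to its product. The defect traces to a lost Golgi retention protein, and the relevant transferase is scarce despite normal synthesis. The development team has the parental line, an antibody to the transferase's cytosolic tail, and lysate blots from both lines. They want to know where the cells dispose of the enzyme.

The usual test is to add bafilomycin A1 overnight and see where protein collects, but this assumes that the drug leaves transport intact. Its target pump also acidifies the Golgi.

Consider a simple model in which enzyme enters the Golgi at rate s, leaves for lysosomes with rate constant k, and is digested with rate constant d. The Golgi pool G and intact lysosomal pool L obey these equations:

dG/dt = s − kG

dL/dt = kG − dL

At steady state, G = s/k and L = s/d, where d multiplies L in the loss term. Poor retention raises k and empties the Golgi, yet fast digestion keeps L tiny. If bafilomycin lowers k along with d, enzyme builds up in G and little reaches L. Lysate blots show rescue whichever constant falls. This exit block is inferred from localization and varies among lines.

An informative experiment must therefore lower d while sparing k, and also seek the products of digestion.

1. Feed both lines dextran-coated magnetite for 24 hours, then chase for 24 hours, without bafilomycin.
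2. To lower d, give half the cultures E64d, leupeptin and pepstatin A for the final 24 hours. Leave the others untreated.
3. Homogenize without detergent and capture lysosomes from the postnuclear supernatant on a magnetic column. Test for Golgi and endoplasmic reticulum carryover, which would inflate L.
4. Blot for the tail, including long exposures of the low-molecular-weight region. Remnants can appear here when immunostaining detects nothing.
5. Divide precursor, mature and fragment signals by a lysosomal membrane marker, then compare lines and treatments.
6. Stain both sets alongside a lysosomal marker, using transferase-null cells for background.

Increased enzyme with fragments in mutant lysosomes supports delivery, as does a weak signal that rises with inhibitors. No rise is inconclusive, since d may not have fallen enough.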